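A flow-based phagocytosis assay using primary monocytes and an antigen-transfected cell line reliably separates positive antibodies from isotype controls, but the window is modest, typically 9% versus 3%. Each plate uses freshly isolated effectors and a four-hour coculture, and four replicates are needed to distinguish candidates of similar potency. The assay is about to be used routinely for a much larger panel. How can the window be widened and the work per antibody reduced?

I'd switch to macrophages made from a frozen monocyte bank and shorten the coculture. Macrophages usually engulf whole cells much better than fresh monocytes, and banking removes both daily isolation and much of the donor variation.

Screen three or four donors, bank the best from a leukopak, and differentiate with 50 ng/mL M-CSF for six to seven days. Then compare these conditions in one pilot:

- Test one, two and four hours, since background often keeps rising after specific uptake plateaus.
- Try two to five targets per effector, so that targets aren't limiting when you score the percentage of positive effectors.
- Sort targets for uniform, high antigen expression and keep viability above 95%, because dying cells are eaten without antibody.
- Compare your label with pHrodo, or counterstain for a target surface marker afterward, to discount attached cells.

Choose by Z-prime rather than fold change, aiming for about 0.5. Then screen in duplicate at two concentrations, one saturating and one near your reference antibody's EC50, normalizing to reference and isotype wells on every plate. Reserve full curves and additional donors for the shortlist.

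If monocytes must remain the effectors, bank them and rest them overnight after thawing. They may struggle to engulf a line larger than themselves, so consider a smaller target, such as primary T cells expressing your antigen. This doesn't always help, so compare both targets with your reference antibody before switching. For a very large panel, an Fc gamma RIIa reporter assay is an easier first screen, with hits confirmed by real phagocytosis.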